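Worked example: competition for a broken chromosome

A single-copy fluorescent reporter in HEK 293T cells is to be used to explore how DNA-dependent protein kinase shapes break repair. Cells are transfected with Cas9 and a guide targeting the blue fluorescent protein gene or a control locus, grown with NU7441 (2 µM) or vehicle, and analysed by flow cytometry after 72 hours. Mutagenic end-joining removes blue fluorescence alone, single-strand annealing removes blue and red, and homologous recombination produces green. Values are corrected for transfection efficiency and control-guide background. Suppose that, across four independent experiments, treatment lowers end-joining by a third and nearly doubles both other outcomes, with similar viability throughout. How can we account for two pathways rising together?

Before interpreting the shift, I'd check whether anything added to the cells could imitate it. NU7441 is aromatic, so one could wonder about added blue background hiding cells that have lost BFP. That would need to be bright enough to move a third of the end-joining cells out of their gate, and it should hide annealing products too, whereas those rise. DMSO and transfection stress are shared between the arms, and you have corrected for delivery.

At 2 µM, NU7441 can also partly inhibit PI3K and mTOR, potentially altering growth without killing cells. But a cell-cycle explanation would require something approaching a doubling of the S/G2 fraction, which is already large in 293T cells. Inhibiting those kinases tends instead to favour G1 and slow the dilution of old fluorescent protein, both of which would lower apparent annealing. Neither side effect fits your pattern well.

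The intended action does fit. Ku and DNA-PKcs bind broken ends and promote rapid joining, in competition with resection. When joining is impaired, more breaks are eventually resected to expose 3′ single-stranded tails. These can load RAD51 and copy the homologous template, giving green cells. Alternatively, longer resection exposes both repeats, which anneal with help from RAD52, deleting the intervening red gene and losing blue as well.

The two pathways therefore rise together because they share resection, and inhibiting DNA-PK sends more breaks through that step. They can still compete downstream while both gain from the larger supply. As an illustration, end-joining falling from 30% to 20% could accommodate annealing rising from 7% to 13% and recombination from 4% to 7.5%. The totals needn't balance exactly, since precise rejoining is invisible. The remaining mutagenic joining probably reflects incomplete inhibition and polymerase theta-mediated repair, which does not need DNA-PK.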